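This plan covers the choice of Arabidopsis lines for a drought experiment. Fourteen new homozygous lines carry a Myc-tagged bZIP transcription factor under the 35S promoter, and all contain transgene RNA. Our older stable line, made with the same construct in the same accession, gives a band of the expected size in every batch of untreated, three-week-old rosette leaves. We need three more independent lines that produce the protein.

The usual approach is to blot a leaf from every line and keep those with clear bands. Its weakness is that some regulatory proteins are degraded in leaves despite abundant transcript, so useful lines look negative. In that case, one samples where the native gene is most active and examines blank results by treating living cells with MG132.

Here, a stable line with the same construct and background already gives dependable bands from untreated leaves. Unlike a signal from transiently transfected cells, this shows that the protein accumulates in the material we intend to collect. We will therefore screen leaves as usual.

1. We will grow the fourteen lines together with the older line and nontransgenic plants, under the conditions normally used for the older line.
2. At three weeks, we will collect equivalent rosette leaves from three plants per line at the same time of day and freeze them immediately.
3. We will grind the frozen tissue, extract it in denaturing buffer with standard protease inhibitors, and measure total protein with a compatible assay.
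4. We will load equal amounts, placing the older line and a nontransgenic extract on every gel. After transfer, we will stain for total protein and probe for Myc.
5. We will score a line as positive when its plants show a band of the expected size that is absent from the negative control. Any blot on which the older line fails will be repeated.
6. We will normalize unsaturated signals to total protein and advance three lines with clear, consistent bands, retaining seed of the rest.
7. We will assess activity separately, by mutant complementation or comparison with an untagged construct, because a tag can impair function and band strength need not predict phenotype.

This screen needs no survey of other organs and no inhibitor treatment.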